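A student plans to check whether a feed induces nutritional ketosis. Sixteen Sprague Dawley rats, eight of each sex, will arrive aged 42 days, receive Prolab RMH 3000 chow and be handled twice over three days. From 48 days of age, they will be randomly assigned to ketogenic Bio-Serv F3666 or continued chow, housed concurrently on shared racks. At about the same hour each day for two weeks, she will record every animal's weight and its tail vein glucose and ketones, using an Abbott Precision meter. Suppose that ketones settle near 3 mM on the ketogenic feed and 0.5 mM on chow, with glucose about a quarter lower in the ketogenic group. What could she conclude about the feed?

The obvious reading is that the feed induces nutritional ketosis. The meter measures β-hydroxybutyrate, and a sustained level near 3 mM, six times the chow value, together with lower glucose, is what we expect when carbohydrate is scarce and the liver converts fatty acids to ketones.

Could the stress of daily tail sampling have produced this pattern? Restraint and a needle prick release adrenaline and corticosterone, which can raise glucose and mobilise fat, and two handling sessions will not fully habituate the rats. To explain the result, however, sampling would have to add about 2.5 mM of ketones in one group alone. Both randomised groups share racks and are bled in the same way at the same hour, and the chow rats remain at 0.5 mM despite it. A minute or two of handling might shift ketones by roughly a few tenths of a millimolar, whereas reaching 3 mM normally takes prolonged fasting or carbohydrate restriction. Even if the ketogenic rats reacted more strongly, that would tend to raise their glucose, which is in fact lower.

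The straightforward reading therefore holds. She can conclude that, compared with RMH 3000 chow, F3666 induces sustained nutritional ketosis in these young Sprague Dawley rats over two weeks, raising blood ketones about sixfold and lowering glucose by about a quarter.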